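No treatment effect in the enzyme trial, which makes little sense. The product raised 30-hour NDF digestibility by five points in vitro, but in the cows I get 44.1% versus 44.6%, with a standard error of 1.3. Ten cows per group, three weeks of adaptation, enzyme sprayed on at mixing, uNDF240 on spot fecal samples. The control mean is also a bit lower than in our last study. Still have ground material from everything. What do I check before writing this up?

Most likely nothing went wrong, and the enzyme had little effect or one too small for this trial to detect. Gains in vitro often shrink in cows, because faster early digestion need not raise total tract digestion. If 1.3 is the standard error of each mean, the 95% interval on your half-point difference is about four points either way (about 2.7 if it is the error of the difference). A two-point benefit could easily have been missed.

I'd make these checks, in order:

1. Compare the doses. In vitro rates are often much higher per unit of dry matter than feeding rates. Reconcile product used against feed mixed, and check storage and any carryover into the control ration.

2. Check the dietary marker values. An error in one ration's uNDF shifts that whole group without showing in the standard error. If the base diet was identical, recalculate both groups with the same feed NDF and uNDF. If that changes the answer, rerun both rations in replicate.

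3. Test the retained rations. Run 30-hour NDF digestibility on treated and control TMR together, ideally with an earlier time point and control TMR freshly dosed at the feeding rate. A response only to fresh dosing suggests an application problem, although oven drying may have inactivated the enzyme. No response to either points to dose or substrate.

4. Review the fecal data. Confirm that sampling times matched in hours since feeding, because fecal uNDF cycles daily, and that groups were mixed across lab runs. If they weren't mixed, or if uNDF came from NIR, rerun feed and feces together by wet chemistry. Check intake too, since faster passage can offset faster digestion.

The slightly lower control mean is unremarkable with different forage, cows and lab runs, and three weeks is adequate adaptation. If you fed a dry ration once each morning, sampling within about 4 hours of feeding could also have lowered both means a little, but that should largely cancel in the comparison.

If these checks hold up, report no detectable effect, with the confidence interval and the in vitro result alongside. To pursue a two-point response, use a crossover with about eight fecal samples per cow each period, spread around the clock.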